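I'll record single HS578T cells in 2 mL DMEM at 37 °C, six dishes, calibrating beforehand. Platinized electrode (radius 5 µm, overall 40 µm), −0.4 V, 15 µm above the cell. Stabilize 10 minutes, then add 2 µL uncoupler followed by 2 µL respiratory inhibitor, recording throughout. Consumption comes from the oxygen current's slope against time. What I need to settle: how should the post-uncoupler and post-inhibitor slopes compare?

The post-uncoupler slope should show the faster fall in oxygen signal, and the post-inhibitor slope should be much flatter or briefly reversed. Use the magnitude of the reduction current to keep the signs clear.

The uncoupler dissipates the mitochondrial proton gradient, allowing electron transport to accelerate and drawing down oxygen near the cell. The inhibitor stops that transport, leaving only minor non-mitochondrial consumption. Diffusion then replenishes oxygen beneath the tip, so the current can recover before levelling off.

Pipetting could disturb the local gradient, but each 2 µL addition is only 0.1% of the bath. Oxygen diffuses across the 15–40 µm distances around the tip in roughly a second or less, so the gradient reforms promptly once the liquid settles. Both additions are also the same size, and their brief disturbance would not produce opposite, lasting responses.

Fit each slope after any addition blip, and compare them within each of the six dishes. Expect the steepest decline after uncoupler and little or no decline after inhibitor.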